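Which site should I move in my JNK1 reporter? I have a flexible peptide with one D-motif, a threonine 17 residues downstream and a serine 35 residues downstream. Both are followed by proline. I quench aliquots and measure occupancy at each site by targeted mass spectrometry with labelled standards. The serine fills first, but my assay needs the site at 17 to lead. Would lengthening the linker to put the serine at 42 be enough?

Best answer: Probably not. Tethering suggests that closer means faster, but from about 13 to 43 residues downstream of the D-motif, JNK1 is fairly insensitive to spacing. It responds mainly to the acceptor, preferring serine to threonine, and to the surrounding residues. That holds whichever instrument you use.

Keep your linker. Put serine at 17 and threonine at 35, retain both prolines, and give the sites matching flanks, since a favourable flank can let a threonine beat a serine. Don't move the late site upstream of the motif, where it would react very slowly and might never fill.

Fit each site's occupancy to p(t) = 1 − exp(−kt), confirm that both approach completion, and calculate r = k_fast/k_slow. When the early site reaches 90%, the other stands at 1 − 0.1^(1/r), so a twofold advantage still leaves it 68% modified.

This advice rests mostly on one scaffold, and other labs report mixed results. Check it by running the matched-flank peptide with the acceptors in both arrangements and seeing whether the order flips.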